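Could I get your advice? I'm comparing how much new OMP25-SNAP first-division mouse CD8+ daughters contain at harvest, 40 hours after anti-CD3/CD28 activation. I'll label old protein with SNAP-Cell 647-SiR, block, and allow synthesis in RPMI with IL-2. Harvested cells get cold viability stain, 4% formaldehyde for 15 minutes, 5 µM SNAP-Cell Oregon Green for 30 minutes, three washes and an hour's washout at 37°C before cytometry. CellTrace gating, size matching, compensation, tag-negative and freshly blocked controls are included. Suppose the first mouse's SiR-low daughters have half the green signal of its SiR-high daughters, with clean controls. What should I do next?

The step I would look at hardest is labeling after fixation, because less green could mean less reactive SNAP tag as well as less protein. Formaldehyde can cost some activity, but SNAP generally remains labelable after a short fixation like yours. Both daughter populations are also fixed and stained together, so a shared fractional loss cancels from their ratio. OMP25 presents the tag toward the cytosol, and with 5 µM permeant substrate there is little reason to expect a twofold difference in access.

Could the green be reporting old protein or retained dye? Incomplete blocking would produce just this pattern, since cells with more old tag would have more unblocked sites. Your freshly blocked control addresses that directly, though, and it is clean. The tag-negative cells cover dye sticking and autofluorescence, while compensation covers spillover. Because the cells are already fixed, the warm washout cannot allow further synthesis or mitophagy to shift the result.

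Larger cells, or cells that have divided fewer times, would also be brighter in both colors. That matters in activated CD8+ cells at 40 hours, but your CellTrace gate and size matching deal with it. Differences in reporter expression between mothers could still link the two signals, as could differences in degradation. Those would be explanations for a real difference in new protein content, however, and content at harvest is what you are asking about. They would become an issue for a claim about synthesis rates or unequal behavior between actual sisters.

I would therefore be fairly confident that, in this mouse, SiR-low daughters contain roughly half as much new OMP25-SNAP as SiR-high daughters. What one animal cannot tell you is how reproducible that difference is, however many cells you collect. Go ahead and repeat the experiment unchanged in additional mice, using the same gating rules, and calculate one low-to-high green ratio per mouse. I see no reason to rework the staining or add another control first.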